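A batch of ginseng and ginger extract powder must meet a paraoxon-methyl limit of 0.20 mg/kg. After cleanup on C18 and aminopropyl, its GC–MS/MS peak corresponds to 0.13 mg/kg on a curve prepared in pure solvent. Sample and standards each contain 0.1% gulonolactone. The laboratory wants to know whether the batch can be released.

Standards give response kc at concentration c. Samples give kpmc, where p is preparation recovery and m is relative response in matrix. The reading is therefore pmc.

Shared gulonolactone supposedly makes m equal one. For paraoxon-methyl and fenchlorphos oxon, however, m can be near one half, possibly because protectant and matrix interact. Even with p = 1, c could be 0.13/0.5 = 0.26 mg/kg, so hold the batch.

That factor is only provisional. Measure m as blank-subtracted post-cleanup spike response divided by standard response, with and without protectant. Then requantify using matrix-matched standards, verified by spiking at the limit.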